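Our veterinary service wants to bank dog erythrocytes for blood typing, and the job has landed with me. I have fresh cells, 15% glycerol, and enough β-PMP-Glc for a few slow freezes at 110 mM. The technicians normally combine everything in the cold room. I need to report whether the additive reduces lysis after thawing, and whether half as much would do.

Working in the cold room could make this additive harmful. Human red cells benefit after 5–10 minutes at room temperature, but cold or omitted incubation leaves integrity 10–20 points below glycerol alone. Half the dose can also do worse than none. That evidence is limited and may not carry over to dogs, so I will incubate for 0, 5, 10 and 30 minutes at both temperatures, pairing each condition with glycerol alone. Then I will vary the dose in both directions and let post-thaw lysis decide.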